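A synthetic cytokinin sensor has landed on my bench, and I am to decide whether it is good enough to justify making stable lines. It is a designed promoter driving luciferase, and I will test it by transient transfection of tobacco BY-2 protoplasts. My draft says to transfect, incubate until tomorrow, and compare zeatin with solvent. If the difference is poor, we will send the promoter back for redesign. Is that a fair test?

I could end up rejecting a good sensor for a bad schedule. In Arabidopsis suspension protoplasts, ARR5-luciferase gets brighter at baseline overnight and loses much of its inducibility. Stored-up luciferase might obscure the response, or the plasmid might grow less responsive. Whether my promoter does the same in tobacco needs a direct look.

I will split one batch between a start at six to eight hours and an overnight rest. Each gets replicate solvent and 1 µM trans-zeatin wells, with and without ARR2 plasmid at 0.5–2 µg per 3 µg of sensor, balanced with empty vector. ARR2 lifts the weak ARR5 response around sevenfold or more, but WUS only about twofold, so my gain could be modest. It also hides inhibition by ARR4, ARR7 and ARR15, so any specificity test with those needs both plasmid mixes.

I will add luciferin, record an hour of baseline and ten hours of treatment, and subtract the solvent area from the zeatin area. I will decide on stable lines using the start time that gives the largest difference relative to replicate scatter.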